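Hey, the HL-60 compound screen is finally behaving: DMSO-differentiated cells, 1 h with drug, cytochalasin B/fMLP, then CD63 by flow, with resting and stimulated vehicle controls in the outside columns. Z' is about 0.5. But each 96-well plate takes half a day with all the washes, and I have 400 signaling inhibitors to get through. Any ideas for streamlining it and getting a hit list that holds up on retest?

I'd drop the washes and make it an add-only assay. Stimulate in about 50 µL, stop with cold EDTA buffer containing CD63 antibody and a fixable viability dye, stain for 20 to 30 minutes, then fix in 1% PFA, dilute and read on a plate sampler. Keep protein low for the dye, and retitrate the antibody to control background. Compare it with your current method on one control plate, and if Z' falls much below 0.5, keep a single final wash.

At 80 compounds per plate, the library is only five plates, so I'd run it this way:

- Make drug plates in advance and screen at 1 µM with matched DMSO. Using 10 µM catches weaker inhibitors, but brings many more off-target hits.
- Run everything twice, using separate differentiations and different well positions. Keep passage range and differentiation day consistent, and check each batch's fMLP response first.
- Stagger plates to keep stimulation times equal, and collect about 3,000 live cells per well.
- Normalize to each plate's controls, and put a few stimulated vehicle wells in the interior, since edge effects could bias your outside columns.
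- Call hits that inhibit beyond vehicle noise in both runs without reducing viability or cell counts. Keep partial inhibitors, since CD63 also travels on other vesicles and may understate the block in granule release for some pathways. Check hits without antibody too, since some inhibitors fluoresce.

Retest hits from fresh stock as eight-point dose responses using your washed protocol, saving the supernatants. Include unstimulated wells for each treatment and subtract that baseline, since a drug that lowers resting CD63 can look like an inhibitor. Then rank on MPO or elastase release and confirm the best, ideally in primary neutrophils, adding compound to control supernatant to catch direct enzyme inhibition. Give priority to targets hit by several unrelated inhibitors.

If acquisition is still the bottleneck, or you have no plate sampler, a plate-reader assay for released beta-hexosaminidase could be your primary screen, provided its Z' holds up. It also measures cargo directly. Confirm those hits by MPO ELISA, with CD63 alongside.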